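Glance at a dim adrenal cell carrying a calcium indicator, and you might call its response feeble. But we divide that response by resting brightness, and in dim cells the baseline is probably mostly natural glow. The ratio can shrink without any difference in calcium entry.

Now take bacterial spores. We estimate their dipicolinic acid by boiling them and measuring ultraviolet absorbance. Mutants with almost none can look normal, because something unidentified absorbs there too. Neither instrument can tell us whose signal it has collected.

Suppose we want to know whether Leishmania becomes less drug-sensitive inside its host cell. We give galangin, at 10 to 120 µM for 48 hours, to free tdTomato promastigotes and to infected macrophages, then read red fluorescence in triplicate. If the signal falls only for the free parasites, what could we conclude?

Again we are comparing samples whose backgrounds needn't match. Our wanted signal, like the indicator or the acid, is tdTomato. The uninvited one is probably cell-associated galangin, a fluorescent flavonol aglycone. In macrophage cultures it raises red background from roughly 30 µM, although the promastigote assay remains usable. We could announce that macrophages shelter parasites that have actually disappeared.

So we can conclude nothing about protection yet, and washes or blanks may not rescue us. Get the intracellular IC50 by staining parallel slides and counting amastigotes in 200–500 macrophages per culture. Believe the fluorescence only at concentrations where galangin adds nothing to washed, uninfected macrophages.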